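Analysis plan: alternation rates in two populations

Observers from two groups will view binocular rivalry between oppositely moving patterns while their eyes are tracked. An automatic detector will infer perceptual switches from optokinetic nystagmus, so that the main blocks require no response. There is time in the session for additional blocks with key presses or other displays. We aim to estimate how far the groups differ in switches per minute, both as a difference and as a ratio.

A direct comparison of detector rates would probably make the groups look too alike. A detector can correlate near 0.9 with reference counts while crediting slow switchers with too many events and fast switchers with too few. We will model this as M = hT + f, where M is measured rate, T is true rate, h is the fraction detected and f is false detections per minute. False detections add equally to everyone, whereas misses grow with rate. The evidence is narrow and the model is an interpretation, so we will test it ourselves.

1. Slow and fast switchers from both groups will complete reported rivalry and replay with physical reversals. Reference switches will count only between different exclusive percepts, timed at the midpoint of any mixed period.
2. We will plot detector rate against reference rate with the identity line, estimating h from the slope and f from the intercept. Replay will check the slope, which noisy reporting can also flatten.
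3. We will cross-check by pairing events within a window of about 1.5 seconds centered on the typical lag, allowing for chance pairings.
4. Before changing any smoothing, we will test whether misses cluster among closely spaced switches. Compression can arise without such clustering, so a shorter filter may not help.
5. We will compare h, f, blinks and tracking loss between groups, since extra false detections in the faster group could exaggerate the gap. If errors differ, each group will receive its own correction, T = (M − f)/h.
6. If errors are shared, the difference will be (M2 − M1)/h and the ratio (M2 − f)/(M1 − f).
7. We will bootstrap observers through both calibration and comparison, and verify that corrected rates follow the identity line in held-out data.

We will report raw and corrected results, noting that passive viewing may change the coefficients. Should calibration fail, and data quality be comparable, we will describe the true difference as probably larger by an unknown amount.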